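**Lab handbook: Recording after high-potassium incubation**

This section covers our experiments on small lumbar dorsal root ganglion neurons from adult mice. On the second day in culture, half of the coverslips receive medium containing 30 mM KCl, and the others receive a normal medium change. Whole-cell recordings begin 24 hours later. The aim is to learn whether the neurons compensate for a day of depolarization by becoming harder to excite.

Run both current ramps and square steps on every neuron, and treat failure to fire on a ramp as a result.

1. Record within an hour of washout, since the change can reverse. Log resting potential and input resistance, then hold at −60 mV to standardize the starting voltage.
2. Increase 1 s ramps by 10 pA until spiking is reliable, stopping at 1 nA. Never vary duration, because slope matters. Ramps allow sodium channels to inactivate, which probably explains why they reveal deficits that steps miss.
3. Find the smallest effective 1 s step (rheobase) in 10 pA increments. A spike here shows that a ramp failure was not a failed recording.
4. Count spikes at one, two, three and four times step rheobase, because lost repetitive firing may show only under strong drive.
5. Report ramp rheobase with failures censored at 1 nA, since omitting them shrinks the effect. Then compare responders alone, and test response fractions with Fisher's exact test.
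6. Repeat after 24 hours in normal medium, using age-matched controls to separate recovery from aging.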